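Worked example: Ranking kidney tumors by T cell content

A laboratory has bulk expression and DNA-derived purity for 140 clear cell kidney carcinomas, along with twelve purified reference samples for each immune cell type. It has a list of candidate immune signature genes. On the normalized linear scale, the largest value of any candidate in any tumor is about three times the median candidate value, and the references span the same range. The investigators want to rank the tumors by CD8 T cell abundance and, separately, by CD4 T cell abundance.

Nonnegative least squares is the usual tool for this task. It can mislead when a few signature genes reach extreme levels in tumors. A residual ten times larger than the others carries a hundred times the weight, so one gene can decide how shared signal is divided between CD4 and CD8 cells. The warning is a correlation of -0.3 or below between their estimates, and the remedy is to remove the pooled set of each tumor's highest signature gene and refit until the warning clears.

Here, however, no candidate in any tumor rises much beyond three times the median. The extreme values that cause the trouble are absent, so the standard analysis is appropriate.

1. Keep candidates that decline with tumor purity, requiring r ≤ -0.2 and P ≤ 0.05.
2. Batch-correct the tumors and references together.
3. Take the median profile of each cell type. Where types correlate at 0.9 or above, retain only one.
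4. Apply the routine reference trim, excluding any gene in the top 1% of signature expression for any cell type.
5. For each tumor, minimize Σ_g (Y_g − Σ_c f_c X_gc)² subject to f_c ≥ 0. Here Y_g is the tumor's expression of gene g, X_gc is its expression in cell type c, and f_c is the abundance sought.
6. Inspect the residuals and the correlation between subsets as ordinary quality control, then rank the tumors by each coefficient.

There is no reason to add rounds of gene removal, which would discard useful markers without relieving any outlier's influence.

The usual limits still hold. Each ranking applies within this cancer type. Coefficients cannot be compared between cell types, and dividing one by another does not give a CD4:CD8 cell ratio. Staining both subsets in some of the tumors is the most direct test of the rankings.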